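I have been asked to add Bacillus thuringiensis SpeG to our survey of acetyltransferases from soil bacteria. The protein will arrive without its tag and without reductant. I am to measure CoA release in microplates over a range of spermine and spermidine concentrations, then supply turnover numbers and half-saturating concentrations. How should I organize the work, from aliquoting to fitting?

My first decision comes before freezing. I would normally store everything in plain buffer and add enzyme last, but higher turnover and apparent affinity are reported for this SpeG after polyamine pre-incubation. In the Staphylococcus aureus enzyme, combining that treatment with detergent, cooler reactions, less enzyme and more acetyl-CoA raises apparent efficiency over a thousandfold and reduces cooperativity. Which change matters there is unsettled, and I cannot assume the same gain. I will borrow that recipe and include a matched control.

1. I will make 70 mM Bicine pH 8.0, 40 mM NaCl and 0.01% Triton X-100, leaving out albumin because it can be acetylated.
2. I will freeze enzyme at −80 °C at 100 µg/mL in this buffer with 4 mM test polyamine. Control aliquots get no polyamine.
3. My 40× stocks will contain 0.4 mM polyamine, again omitted for controls. I will begin with the staphylococcal amounts, about 1 nM final monomer for spermine and 2.5 nM for spermidine.
4. I will dilute twentyfold into buffer with twice each final polyamine concentration, covering up to 1.5 mM final. Treated enzyme carries over about 10 µM, which I must count when matching controls. No holding time is established, so I will see whether a longer wait alters rates.
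5. To 50 µL of mix I will add 50 µL of 2 mM acetyl-CoA in 70 mM Bicine pH 8.0, then allow five minutes at 22 °C.
6. I will stop with 100 µL of 6 M guanidine-HCl and add 100 µL of 0.4 mM DTNB with 1 mM EDTA, both in 100 mM Tris pH 8.0. I will read at 405 nm against enzyme-free blanks and thiol standards.

The lowest concentrations could run short of substrate. If product is not linear with time, I will first try less enzyme or a shorter reaction. I will compare Hill and Michaelis–Menten fits and enter both treated and untreated constants in the survey, with conditions and order of addition.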